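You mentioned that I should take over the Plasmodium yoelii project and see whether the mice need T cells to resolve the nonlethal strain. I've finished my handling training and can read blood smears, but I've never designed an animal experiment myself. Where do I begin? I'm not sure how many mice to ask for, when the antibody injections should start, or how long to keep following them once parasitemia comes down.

Start with a pilot comparing isotype control with combined anti-CD4 and anti-CD8, five mice each, matched for age and sex. First check that our animal protocol covers you and the procedures. Then run isotype, anti-CD4, anti-CD8 and both, using the pilot's variability to set numbers. Keep all four groups even if the pilot shows little, since removing both subsets can mask the effect of losing one. That happens only in some infections and I don't expect it here, but the single depletions will tell you. Expect six to eight per group, or 24 to 32 mice plus donors, and one independent repeat.

Expand frozen 17XNL in a donor, then give each mouse 100,000 infected red cells intraperitoneally. Inject 200 µg each of GK1.5 (CD4) and 2.43 (CD8) intraperitoneally on days -3 and -1, then weekly. Check blood before infection and weekly, staining with noncompeting clones such as RM4-4 and anti-CD8 beta. To ask specifically about clearance, start depletion around peak parasitemia in a later experiment.

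Read coded smears every other day from day 3, and mix treatments within cages. Controls usually peak at two to three weeks and clear by about four. I expect CD4-depleted mice to fail to clear, so weigh daily and agree on humane endpoints for anemia, weight loss and lethargy with the vet beforehand.

After three consecutive negative smears, check twice weekly for another three to four weeks to catch recrudescence. Bring me a draft calendar before ordering, so we can cover the weekends around the peak.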